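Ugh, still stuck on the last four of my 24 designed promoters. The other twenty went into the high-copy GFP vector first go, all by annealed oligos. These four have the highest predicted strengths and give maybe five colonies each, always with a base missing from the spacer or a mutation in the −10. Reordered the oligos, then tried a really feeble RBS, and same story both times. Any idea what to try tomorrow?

I'd move those four into a low-copy vector, ideally with a pSC101 origin, or p15A if that's what you have. You're most likely selecting against the working promoters, leaving only rare oligo errors that weaken them. Since a feeble RBS didn't help, the problem is probably transcription itself, through its sheer load or readthrough into the origin or marker, or possibly a toxic GFP transcript. Choose a backbone with a strong terminator after GFP, such as rrnB T1T2, to limit readthrough.

Tomorrow, ligate your existing annealed oligos into the old and new vectors side by side, with one successful weak promoter and a no-insert control. Recover and plate at 30 °C, allow up to two days, and pick the small, late colonies too, as they're more likely to be right. Intact clones in only the new vector would support the diagnosis. Low copy may not be enough, especially p15A, so look for colony counts approaching the weak promoter's. Sequence again after growing them up, since mutants can take over.

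If there's no suitable vector handy, a pcnB strain lowers the copy number of ColE1-type plasmids, and 30 °C alone helps somewhat with pUC. If low copy also fails, try a reporter unrelated to GFP, such as luciferase, in case the transcript is to blame. Otherwise, integrate them into the chromosome, or measure PCR-assembled templates in an E. coli cell-free extract.

Whichever route works, put three or four of your other promoters through it too, with the same RBS, so you can compare all 24 on one scale.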